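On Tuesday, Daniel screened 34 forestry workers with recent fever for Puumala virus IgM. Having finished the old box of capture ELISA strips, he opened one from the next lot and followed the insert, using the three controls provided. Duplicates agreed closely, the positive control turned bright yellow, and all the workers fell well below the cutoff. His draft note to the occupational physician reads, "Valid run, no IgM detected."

A reviewer would have to tell Daniel that a broken plate can look exactly like this. That yellow well may contain biotinylated IgM, a surrogate that binds the plate and enzyme conjugate without needing antigen or detection antibody. Either reagent could have failed unnoticed, and matching duplicates show only repeatability.

He should mark the results unverified and test again beside known negative serum and a low-positive Puumala IgM serum confirmed by another laboratory. His note stands for workers who remain negative while that serum reads positive. If it doesn't, he should refer the specimens.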